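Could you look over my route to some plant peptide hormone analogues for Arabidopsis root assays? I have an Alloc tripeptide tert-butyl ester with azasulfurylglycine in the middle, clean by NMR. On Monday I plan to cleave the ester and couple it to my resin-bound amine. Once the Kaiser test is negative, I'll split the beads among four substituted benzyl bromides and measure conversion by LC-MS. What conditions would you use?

Add a step before Monday's cleavage: mask the sulfonyl-bound hydrazide nitrogen with Fmoc. Otherwise, activation can break your fragment and attach mostly its first residue, while still turning the Kaiser test negative.

Treat the ester with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 at room temperature). Purify it, then apply 1:1 TFA/dichloromethane for 1.5 hours. Couple with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each, DMF, 18 hours), and cap with acetic anhydride before deprotecting.

Experience is limited to one peptide family, so run LC-MS on a test cleavage now. To locate any truncated product, subtract 94 Da and your fragment's C-terminal residue mass from the unsubstituted Alloc target.

Next, give two 30-minute treatments with 20% piperidine/DMF. Alkylate each portion for 18 hours in DMF with 3 equivalents each of bromide and 40% aqueous tetraethylammonium hydroxide. Keep Alloc on throughout, and measure both unalkylated and doubly alkylated material before trying another round.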